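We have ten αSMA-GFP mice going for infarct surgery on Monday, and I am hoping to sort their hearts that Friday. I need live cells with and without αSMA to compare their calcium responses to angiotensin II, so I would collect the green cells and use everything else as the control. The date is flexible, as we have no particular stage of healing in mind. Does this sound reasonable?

Change the booking to the following Thursday, which is day 10. Friday is day 4, when green cells from these hearts mostly contain αSMA but around 80% of αSMA-positive cells show no GFP. Those would all join your control. By day 10, green cells mostly carry the protein and most carriers are green. Digest the ventricles, remove 7AAD-positive cells, and gate GFP against uninjured fibroblasts. Stain a little of the non-green fraction for αSMA. Expect it to be largely clear, and when it is, use that fraction as Thursday's negative control.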